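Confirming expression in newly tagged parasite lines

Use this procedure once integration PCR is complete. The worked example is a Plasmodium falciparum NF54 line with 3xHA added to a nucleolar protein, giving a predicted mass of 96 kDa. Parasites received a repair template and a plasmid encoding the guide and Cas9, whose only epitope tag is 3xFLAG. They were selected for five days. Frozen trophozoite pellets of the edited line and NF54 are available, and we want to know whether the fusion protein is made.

1. Confirm the tag on Cas9, because this determines the controls. HA-tagged Cas9 can persist after selection and give anti-HA bands near 168 and 95 kDa, the latter presumably a fragment. A 96 kDa target would then require a Cas9-expressing control lacking the tagged target. Here Cas9 carries only FLAG, so anti-HA will not detect it, and the ordinary comparison with the parent is sufficient.

2. Load equal numbers of stage-matched NF54 and edited parasites. The parent shows any native proteins that cross-react with the antibody, and these can vary with stage.

3. Separate the lysates beside a ladder, transfer, and probe with anti-HA. Record the full membrane so that any processed forms are visible.

4. Probe for a loading control such as aldolase, since an empty parental lane is only informative if it contains protein.

5. Look for a band near 96 kDa that appears only in the edited line. Together with correct integration, this supports expression of the fusion protein, and the line can go forward to the planned experiments.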